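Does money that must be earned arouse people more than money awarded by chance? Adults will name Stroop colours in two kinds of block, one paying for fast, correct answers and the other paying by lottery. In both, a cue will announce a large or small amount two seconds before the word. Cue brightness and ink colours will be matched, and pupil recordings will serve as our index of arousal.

We will fit slopes from −700 to +300 ms around word onset to each participant's four condition averages. Pre-target size against a pre-cue baseline misses the earned-reward effect and could make the schemes look equivalent.

Larger amounts steepen dilation moderately to strongly when earned, but little or not at all under a lottery. Earning does not detectably steepen it overall, so comparing block means would also mislead. Our primary test will therefore compare the large-minus-small slope difference between earned and lottery blocks.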